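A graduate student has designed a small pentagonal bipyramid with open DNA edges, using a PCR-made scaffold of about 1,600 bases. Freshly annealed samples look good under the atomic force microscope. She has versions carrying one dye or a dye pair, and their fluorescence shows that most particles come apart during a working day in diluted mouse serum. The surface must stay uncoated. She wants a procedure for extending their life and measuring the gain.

The natural approach is to build nuclease-resistant phosphorothioate linkages into the scaffold, using as much α-thio-dNTP as the polymerase will accept. Its flaw is that assembly fails long before amplification does. Folding is already impaired at 35% substitution. At 50%, a usable amount of scaffold still forms, but it gives misfolded, readily degraded particles. Weaker base pairing may be responsible, although this is unproven. Survival is best around 15–20%, where you can expect about half the particles to last ten hours, compared with a quarter otherwise.

1. Start at 20%. For each of the four bases, combine 160 µM normal dNTP with 40 µM α-thio-dNTP. This percentage refers to the mixture, and actual incorporation may differ.
2. Amplify with a high-fidelity Taq blend, 1 µM excess primer, 20 nM limiting primer and 2 mM MgSO₄. Gel-purify the single strand, pooling reactions on the assumption of 0.3–0.8 pmol per 50 µL.
3. Anneal 20 nM scaffold with 200 nM of each staple in TAE containing 12 mM MgCl₂. Raising the staple excess is unlikely to rescue an over-modified scaffold.
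4. Compare the product with an unmodified control by both gel and microscopy. If you see more unfolded scaffold, lower the substitution.
5. Incubate donor-only and donor–acceptor particles in serum. From their respective donor intensities, I_D and I_DA, calculate E = 1 − I_DA/I_D at each time.
6. Finish by adding DNase to obtain the digested baseline. The intact fraction is (E − E_digested)/(E_initial − E_digested).

The optimum comes from limited evidence on a single shape. For a new design, test 0, 10, 15, 20 and 35% in one serum lot, and select by folding and survival rather than PCR yield. Remember that FRET senses only the region near the dyes. The expected gain may not carry over to densely packed origami, coated particles, modified staples or living animals.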